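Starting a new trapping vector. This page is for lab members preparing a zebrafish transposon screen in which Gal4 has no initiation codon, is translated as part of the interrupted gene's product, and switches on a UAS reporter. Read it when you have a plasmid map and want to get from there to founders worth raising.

1. Use Gal4-VP16 unless testing supports another choice. Its feared toxicity has not been evident in these fusions, whereas the seemingly safer Gal4-FF can leave a small screen empty, probably through undetectably weak activation.
2. Compare any weaker activator directly with Gal4-VP16, since this guidance derives from just one backbone. Inject about 25 pg of plasmid, with and without 25 pg of transposase mRNA.
3. Image at three days under matched settings. Controls without transposase should be dark.
4. Reject a dimmer vector before rearing fish, because additional founders may never make up the loss.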